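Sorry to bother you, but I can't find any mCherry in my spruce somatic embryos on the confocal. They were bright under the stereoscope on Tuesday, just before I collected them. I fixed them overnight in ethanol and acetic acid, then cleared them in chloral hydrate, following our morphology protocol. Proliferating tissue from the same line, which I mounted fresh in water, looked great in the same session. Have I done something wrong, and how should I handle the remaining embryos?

The preparation almost certainly destroyed the fluorescence. Ethanol and acetic acid denature fluorescent proteins, and chloral hydrate clearing is also incompatible with them. It's an easy thing to be caught by, since that protocol is good for morphology. Tuesday's signal and your fresh tissue show that the line and confocal are fine. The treated embryos are unlikely to recover, but keep them for anatomy.

For the remaining embryos, start with live imaging. Mount one in water or liquid culture medium, with a spacer under the coverslip. Excite at 561 nm and collect at about 580 to 640 nm, starting from the settings that worked for your proliferating tissue. Mature spruce embryos are quite opaque, so halve them lengthwise with a razor blade to see inside.

If you need to fix them, use fresh 4% paraformaldehyde in PBS at about pH 7.4 for one to two hours at room temperature, with gentle vacuum for the first 15 to 30 minutes. Handle it in the fume hood, and avoid glutaraldehyde, which adds autofluorescence. Wash three times in PBS, store dark at 4°C and image within a few days.

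For deeper views, put the fixed embryos in ClearSee, which generally preserves mCherry. Keep them dark at room temperature, change the solution every two days or so, and allow one to several weeks depending on size. Mount them in ClearSee too. If they brown, ClearSeeAlpha helps, and if they stay opaque, cut vibratome sections of about 100 µm from fixed embryos in 5% agarose.

Try two or three embryos before committing the rest, checking under the stereoscope after each step so you can see where any signal goes. Include a nontransgenic embryo if you have one, because spruce autofluorescence can look convincingly like mCherry.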